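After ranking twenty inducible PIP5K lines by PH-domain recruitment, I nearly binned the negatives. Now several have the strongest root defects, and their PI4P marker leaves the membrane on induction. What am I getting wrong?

You are treating PH-domain recruitment as a readout of PIP2, and your negatives may be your strongest lines. In Arabidopsis roots, PH(PLC) can stay cytosolic even when an induced PIP5K raises PIP2 massively. PIP5K consumes PI4P, so losing that marker supports an active enzyme, though it doesn't quantify the product. In plants, PI4P also supplies much of the plasma membrane's negative charge, so depleting it can displace many proteins and contribute to the root defects.

Why the probe misses the rise is uncertain. The PIP2 may be occupied by other proteins, turned over rapidly or made on internal membranes. The reporter could also be silenced or cleaved, which overall brightness and an anti-GFP blot will reveal.

Keep all twenty lines and measure their lipids, induced and mock, alongside the parent, with at least three replicates. Use 32P labelling and TLC, or mass spectrometry, through a collaborator if necessary. Express PIP and PIP2 as fractions of total phospholipid. Shortlist lines with parent-like mock levels in which both PIP2 and the PIP2 to PIP ratio rise reproducibly beyond the parent's response. Twofold is a rough starting cutoff, to adjust to your scatter.

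Then run a time course on the shortlist and an uninduced control, at about 0, 1, 2, 4, 8 and 24 hours, and repeat with tenfold and hundredfold less inducer. Choose the shortest induction that raises PIP2 adequately, to limit secondary damage. Image the PI4P marker alongside, measuring membrane to cytosol ratios in the same root zone, and look for internal puncta. Include propidium iodide, since dying cells can lose both markers.

A second PIP2 sensor, such as the Tubby domain, may work, but check it against the lipid measurements before relying on it. A kinase-dead version at similar expression is the best control for effects of protein overload.

Re-rank by the measured PIP2 rise, with induced kinase protein and PI4P marker loss as supporting evidence and root growth scored separately. Take a weak, a middling and a strong line forward, because the weaker ones may best separate PIP2 gain from PI4P loss.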